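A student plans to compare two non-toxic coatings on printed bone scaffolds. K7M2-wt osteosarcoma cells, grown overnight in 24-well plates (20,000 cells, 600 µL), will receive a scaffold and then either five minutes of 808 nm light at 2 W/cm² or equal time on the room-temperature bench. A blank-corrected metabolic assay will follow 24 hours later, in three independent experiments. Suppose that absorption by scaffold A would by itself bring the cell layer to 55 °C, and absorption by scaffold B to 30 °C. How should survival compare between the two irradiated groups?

Survival should be far lower with scaffold A. Most cells in the heated area should die, while cells irradiated with scaffold B should survive about as well as their bench controls.

At 55 °C, proteins denature and membranes fail within seconds to minutes, so even part of the five-minute exposure near that temperature is lethal. After 24 hours, those cells will contribute little metabolic signal, although cells at the edge may survive if heating is uneven. Scaffold B brings the cells to only 30 °C, which is below their normal growth temperature and harmless. Since neither coating is toxic, both bench groups should stay healthy.

Could the laser itself add enough heat to kill the cells with B too? It would have to lift them from 30 °C to well above 43 °C. Water absorbs weakly at 808 nm, at roughly 2% per centimetre, and 600 µL in this well is about 3 mm deep, so the medium takes up around 0.6% of the light. A beam covering the whole 1.9 cm² well delivers about 1,100 J in five minutes, of which roughly 7 J is absorbed. That would warm the medium by about 3 °C even with no heat loss, leaving B near 33 °C. Direct light damage is also unlikely to matter, because these photons carry too little energy to break DNA, and unpigmented cells absorb very few of them. Both irradiated groups also receive the same exposure.

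Across the three experiments, expect irradiated A to give a small fraction of its bench control's signal and irradiated B to give close to 100%. The difference reflects photothermal killing by coating A.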